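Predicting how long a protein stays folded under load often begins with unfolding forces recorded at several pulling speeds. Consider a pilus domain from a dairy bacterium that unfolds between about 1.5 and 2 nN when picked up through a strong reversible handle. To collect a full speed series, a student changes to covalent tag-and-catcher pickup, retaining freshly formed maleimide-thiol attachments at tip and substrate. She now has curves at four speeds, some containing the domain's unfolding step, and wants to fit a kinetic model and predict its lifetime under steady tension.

A kinetic fit is trustworthy only if the tethers survive through the domain's unfolding range. Otherwise, the observed events are mainly those that happened to occur early. Their forces are biased downward, and the error passes into the predicted lifetime.

Covalent pickup seems to guarantee enough reach, but here it can reduce it. Maleimide and thiol initially form a relatively weak, closed succinimide ring. Stretching promotes its hydrolysis to a stronger, open product. Reversible handles allow anchors, particularly those on the tip, to accumulate this benefit over many cycles. A covalent tether has only one cycle. Evidence for the resulting drop is limited and the mechanism is inferred, so establish the usable range as follows.

1. Inventory the connections on both sides, marking every maleimide that has been neither hydrolyzed nor stretched. One is enough to limit the tether.
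2. Select single tethers by their marker fingerprint, including those in which the target never unfolds.
3. Calculate the loading rate as r = v × s, where v is retraction speed and s is the slope of force against piezo displacement just before rupture.
4. At matched rates, compare the detachment medians and upper percentiles of the two handles. Avoid maxima, which rise with sample size.
5. If covalent detachments fall within or below the unfolding range, postpone the fit and collect the series with the reversible handle. Stiffer cantilevers will not restore the missing events.
6. If covalent pickup is essential, try another anchor chemistry, gentle pre-stretching, or mildly alkaline hydrolysis after conjugation, covering both ends. Confirm that the protein remains folded.
7. Check hydrolyzed against untreated anchors on one construct. Improvement implicates closed rings, while no change suggests incomplete treatment or another fragile connection.
8. Fit the kinetics once most tethers outlast the domain. Retain any trace without unfolding as a lower bound at its own detachment force.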